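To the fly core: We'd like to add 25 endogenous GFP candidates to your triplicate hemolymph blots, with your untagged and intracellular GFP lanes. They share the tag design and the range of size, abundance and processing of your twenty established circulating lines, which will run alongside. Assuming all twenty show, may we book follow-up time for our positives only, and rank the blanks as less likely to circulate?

Reply: Leakage from damaged tissue is the first thing most people would query, and the intracellular lane already provides for it.

Your booking also treats a missing signal as evidence, which misleads when an assay often overlooks true cases. Hemolymph blots can miss half or more of circulating proteins, and sound candidates then get shelved.

Under your assumption, though, misses are uncommon. The twenty lines resemble yours and go through the same procedure, and detecting all of them puts sensitivity at roughly 84–100%. That is the condition under which a blank becomes informative, and you are asking only for a ranking.

So book as you propose. Take forward the lines with reproducible bands of the expected size, absent from the untagged lane and above leakage, and put the others lower on the list. No additional runs are needed.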